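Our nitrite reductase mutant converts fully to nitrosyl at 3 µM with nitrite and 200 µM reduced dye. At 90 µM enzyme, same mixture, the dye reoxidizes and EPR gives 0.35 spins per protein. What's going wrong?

You are most likely running out of electrons because the nitrosyl slowly releases NO. At 3 µM, excess dye keeps regenerating it, but at 90 µM, turnover drains the dye and the nitrosyl decays. There is little to spare: going from ferric heme and nitrite to ferrous nitrosyl takes two electrons, so you need 180 µM before counting other redox centers or oxygen. Your dye supplies 200 or 400 µM, depending on whether it carries one or two. Sites that stall one electron early, as ferric nitrosyl, are EPR silent.

I'd add free NO to push the dissociation back. Incubate anaerobically in 50 mM HEPES at pH 7 with 2 mM nitrite and two equivalents of two-electron dye for 30 minutes. Add about 30 equivalents of DEA NONOate (2.7 mM, allowing for dilution) from a 20 mM stock in anaerobic NaOH at pH 11 or above. Cap, wait another hour, and freeze. These are starting values, so rehearse the ratios with 10 µM enzyme in a sealed 1 mm cell and see when the heme bands plateau. Don't freeze early, since mutants can need over an hour, probably because slow loss of the proximal ligand pulls the reduction forward. Freeze a matched tube before adding donor, to check that intensity rises with little change in line shape.

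The quickest diagnostic is to add more reduced dye to a spent mixture. If the nitrosyl grows and holds, it was simple stoichiometry, and 1 to 2 mM dye should do. Keep the same dye and reduced fraction, since a lower potential may reduce the nitrosyl further. If the dye keeps reoxidizing, suspect turnover. If a control without nitrite consumes more dye than the cofactors explain, deoxygenate the protein stock longer.

If the dye is poorly soluble or its radical obscures g = 2, keep it dilute and regenerate it electrochemically at the potential that worked before. For a high-potential dye, 5 to 10 mM ascorbate does the same job. Excess dithionite is a poor substitute because it can consume NO and drive turnover. You can also make the complex at 3 µM and concentrate it anaerobically, but a leaky nitrosyl may not survive, so check afterward.

Should the optical spectrum show full conversion while the spin count stays low, check for power saturation and integrate against a Cu(II) EDTA standard under nonsaturating conditions.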